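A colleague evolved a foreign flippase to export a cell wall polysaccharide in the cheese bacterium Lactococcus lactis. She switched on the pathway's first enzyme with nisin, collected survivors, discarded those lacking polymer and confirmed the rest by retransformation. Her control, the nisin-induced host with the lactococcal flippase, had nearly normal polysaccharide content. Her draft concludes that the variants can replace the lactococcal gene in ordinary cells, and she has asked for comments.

The conclusion outruns the data, which establish rescue only under nisin control. Nearly normal content with a good flippase does not show that a poor one faces nearly the same challenge in both hosts. Most of these variants might fail in ordinary cells.

She should introduce every variant into cells with the first enzyme natively regulated, while an inducible lactococcal flippase keeps them alive. She should then compare plating with and without inducer. The word "replace" is earned by variants that still grow and make polymer after that supporting gene is deleted.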